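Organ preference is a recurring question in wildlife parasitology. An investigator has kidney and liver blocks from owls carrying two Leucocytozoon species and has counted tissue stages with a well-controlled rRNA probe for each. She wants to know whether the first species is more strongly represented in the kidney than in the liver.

The customary comparison uses each species' fraction of the summed counts, but probes that pass controls can still miss parasites, and uneven losses can mimic organ preference. For every block, stain an adjacent section with a genus probe. Compare its density, G, with the species densities, A and B. If A + B falls short beyond sampling variation, report 1 − (A + B)/G as unassigned. The first species' share then lies between A/G and 1 − B/G, provided the genus probe detects both equally and no third species occurs. Infer a preference only when the organs' ranges clearly separate.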